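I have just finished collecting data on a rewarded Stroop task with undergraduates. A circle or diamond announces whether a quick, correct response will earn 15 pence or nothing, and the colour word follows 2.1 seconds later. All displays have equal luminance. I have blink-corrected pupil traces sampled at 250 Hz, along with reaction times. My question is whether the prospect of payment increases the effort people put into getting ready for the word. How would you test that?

Make the slope of the pupil trace around word onset your primary outcome. With a predictable word, people seem to prepare just in time, and the pupil trails behind. Average size relative to a pre-cue baseline can show no reward effect even while dilation rates clearly differ. Such a distant baseline probably adds drift too.

First, plot the grand average with reward labels hidden and mark the beginning of its last upswing, probably near 700 ms before the word. Commit to a window from there to 300 ms after the word. Cognitive responses to the word need roughly 400 ms to show, so those final samples still mostly reflect preparation.

Next, average each student's traces by reward condition. With pupil size p and time t in seconds, compute Σ(t − mean t)(p − mean p) / Σ(t − mean t)². No baseline subtraction is needed. Use a paired test to ask whether rewarded slopes are steeper.

The window is provisional, so inspect the ramp for curvature, try moving its start by 100 ms, and retain size as a secondary measure. Effort is a more convincing explanation if steeper slopes go with faster answers, but reward-related arousal remains possible.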